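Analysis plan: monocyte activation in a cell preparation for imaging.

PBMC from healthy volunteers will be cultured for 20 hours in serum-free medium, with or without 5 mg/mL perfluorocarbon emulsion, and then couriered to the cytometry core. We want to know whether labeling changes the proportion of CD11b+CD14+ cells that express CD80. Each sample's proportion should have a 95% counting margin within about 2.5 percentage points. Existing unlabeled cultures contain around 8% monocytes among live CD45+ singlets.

The required precision calls for about 1,600 monocytes per sample. At 8%, that would suggest 20,000 live events. However, overnight labeling can lower the measured monocyte fraction roughly 8- to 17-fold, even with good viability, ultra-low-attachment flasks and scraping. A routine two- to fourfold margin would leave the CD80 estimate too imprecise.

1. We will measure each donor's baseline in unlabeled cells cultured and harvested identically.

2. We will predict the labeled frequency as 0.06–0.12 times baseline, or about 0.5–1% for a baseline of 8%.

3. Initial acquisition will follow live events = target / (baseline fraction × 0.05). Here, 1,600 / (0.08 × 0.05) gives 400,000 events.

4. We will divide this by viability and by the fraction retained through staining and gating. Assuming 0.85 and 0.50, we need about 940,000 cells and will stain one million. Acquisition will stop on the monocyte count.

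5. Because the planning factor has little evidence behind it, we will pilot paired cultures from several donors, including the courier delay. A value slightly below the lowest labeled-to-unlabeled ratio will replace 0.05.

6. Monocyte recovery will be a separate quality check, reported as absolute yield alongside frequency. We will inspect harvested flasks, stain cells released by a further cold EDTA rinse, and identify monocytes independently with CD64 and HLA-DR. Monocytes remaining on the plastic will indicate adherence, while preserved numbers with dim CD14 will indicate marker loss. Neither explanation is established, and no harvesting remedy is validated.

7. We will compare CD80 proportions within donors and present recovery beside each difference. If monocytes are physically missing, conclusions will be restricted to recovered cells. Selective loss of activated cells could conceal a real effect, and additional events would not remove that bias.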